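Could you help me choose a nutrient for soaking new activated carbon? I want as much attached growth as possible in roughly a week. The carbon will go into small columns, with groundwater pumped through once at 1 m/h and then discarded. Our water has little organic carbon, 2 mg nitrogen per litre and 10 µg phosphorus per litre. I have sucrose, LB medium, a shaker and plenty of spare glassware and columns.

Most people would screen in flasks, but mineral shortage there can favour LB even when sucrose wins in columns. In richer, faster-flowing groundwater, sucrose gives about fivefold more biofilm than LB at a passing peak near day eight. Your conditions are untested, so run replicate columns at 1 m/h: unloaded, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Count attached and effluent cells on days four and eight. Use sucrose if it wins unaided, supplement it if it wins only with nutrients, and choose LB if it loses both ways.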